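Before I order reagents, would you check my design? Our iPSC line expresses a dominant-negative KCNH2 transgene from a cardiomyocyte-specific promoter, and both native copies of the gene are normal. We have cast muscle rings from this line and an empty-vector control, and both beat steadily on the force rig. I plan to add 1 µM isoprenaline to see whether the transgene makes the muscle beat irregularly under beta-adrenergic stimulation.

A hasty calculation could mistake smooth acceleration for irregularity, so inspect the traces. The challenge itself is sound. Isoprenaline can miss a trigger when a KCNH2 variant also makes sympathetic neurons hyperactive, but your construct is confined to cardiomyocytes. Neurons from this line would have normal channels, and your question concerns the muscle's own response.

Go ahead with the rings you have. Record a baseline, add isoprenaline or vehicle, and compare changes in rate and interbeat standard deviation between lines. Report the outcome as the muscle's beta-adrenergic response.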